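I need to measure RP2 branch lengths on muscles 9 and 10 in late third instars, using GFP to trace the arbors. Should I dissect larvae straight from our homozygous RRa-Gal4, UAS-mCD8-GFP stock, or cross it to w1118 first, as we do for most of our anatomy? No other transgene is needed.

The w1118 cross would leave just one driver-GFP chromosome, and at this stage that labels essentially only aCC. Two copies add RP2, so the homozygous stock is your better choice.

Because labs don't all get the same result, raise a vial of each genotype side by side first. Stain for GFP and HRP, keep the microscope settings fixed, and count hemisegments with a green RP2 terminal. Expect homozygotes to show it in each segment. Once you have confirmed that, take all your tracing animals directly from the stock.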